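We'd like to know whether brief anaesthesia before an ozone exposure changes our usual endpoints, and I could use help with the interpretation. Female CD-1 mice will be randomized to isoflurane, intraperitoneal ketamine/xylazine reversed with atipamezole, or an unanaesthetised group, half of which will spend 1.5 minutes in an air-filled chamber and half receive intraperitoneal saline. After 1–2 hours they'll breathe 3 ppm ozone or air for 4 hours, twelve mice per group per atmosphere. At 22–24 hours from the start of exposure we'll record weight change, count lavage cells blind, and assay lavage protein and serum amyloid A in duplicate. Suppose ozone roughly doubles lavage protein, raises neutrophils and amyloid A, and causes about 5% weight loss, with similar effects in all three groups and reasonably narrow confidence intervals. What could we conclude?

The question is whether the ozone-minus-air difference depends on pretreatment, so the relevant result is the pretreatment-by-ozone interaction and its confidence interval for each endpoint. Your ozone responses are clear enough that substantial blunting or enhancement should be visible.

Could the saline injection make the two halves of your unanaesthetised group unsuitable for pooling? It would have to alter lung inflammation, amyloid A or weight appreciably a day later. A clean injection of sterile saline causes minor tissue injury and a stress response lasting roughly an hour, which is small beside four hours of 3 ppm ozone. Injected mice are also present in both the air and ozone arms, so any baseline shift drops out of the difference. Pooling the two sham treatments is reasonable.

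You could conclude that brief isoflurane, or ketamine/xylazine reversed with atipamezole, given 1–2 hours beforehand, does not materially change ozone-induced lavage protein leakage, neutrophil influx, serum amyloid A or weight loss at 22–24 hours in female CD-1 mice. Report the interaction intervals to show how large an effect you have excluded. For these endpoints and this exposure schedule, either anaesthetic is suitable for a short pre-exposure procedure.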